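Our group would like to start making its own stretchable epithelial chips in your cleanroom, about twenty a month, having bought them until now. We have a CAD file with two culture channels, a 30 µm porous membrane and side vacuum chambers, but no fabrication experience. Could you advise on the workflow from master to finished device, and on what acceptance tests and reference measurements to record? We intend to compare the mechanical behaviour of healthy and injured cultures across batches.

I'd cast two PDMS halves and bond them around a porous PDMS membrane, following Huh and colleagues in Nature Protocols (2013). Allow a few months to learn, and start thirty chips to get twenty. Membranes are the hardest part, so buy them initially if you can.

Have us check your CAD, then make SU-8 masters for shallow channels, or order machined moulds for depths near 1 mm. Printed moulds suit prototypes but can inhibit curing. The membrane needs an etched silicon post master, typically for 7 to 10 µm pores. Silanise the silicon masters.

Mix Sylgard 184 at 10:1, degas and cure for four hours at 65 °C, keeping this schedule fixed because it affects stiffness. Cast the membrane under a weighted release film so the posts pierce it. Punch ports, plasma treat for about 30 seconds, align and bond each half, then bake. Remove the membrane from the vacuum chambers by tearing or etching with our help. Before seeding, sterilise, activate and coat with matrix.

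Inspect every chip for alignment and open pores, leak test at 1.5 times working pressure, and measure strain at working vacuum. Reasonable starting limits are 50 µm misalignment and strain within a tenth of target. For each batch, record PDMS lot, cure history, membrane and wall thickness, and a test strip's modulus, and cycle one chip for a full experiment's duration.

Before seeding, record each chip's pressure-strain curve, step response and loop at your working frequency, coated and filled at 37 °C with the final tubing. Measure pressure at the chip. Repeat before and after injury and after stripping, with cell-free controls alongside.

PDMS carries nearly all the static load, so compare recoil times. Thick, mature intestinal epithelium can slow recoil, with injury bringing it back toward the cell-free value. Release abruptly from 10% stretch, film at ten or more frames per second for at least five seconds, and fit an exponential. Report its time constant against the same chip stripped, with unchanged pneumatics.

Randomise healthy and injured cultures within each batch. Results vary between labs and may not carry over to your cells or design, so pilot the comparison on your bought chips first, checking against junction staining, then repeat on your own. If it is undetectable, use cell-level strain mapping or indentation.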